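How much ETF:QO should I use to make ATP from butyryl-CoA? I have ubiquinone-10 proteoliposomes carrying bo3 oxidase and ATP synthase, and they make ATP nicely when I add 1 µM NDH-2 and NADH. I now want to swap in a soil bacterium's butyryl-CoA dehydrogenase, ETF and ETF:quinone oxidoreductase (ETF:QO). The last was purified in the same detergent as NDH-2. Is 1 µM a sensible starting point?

Best answer: Change when you add it. ETF:QO belongs in the reconstitution mixture, before detergent removal. On finished vesicles it transfers electrons, but at around 0.5 µM and above it can impair ATP synthesis. Success with NDH-2 does not predict its behaviour, even in the same detergent. Proton leak is the likely explanation, though whether detergent or protein insertion causes it is unsettled.

Treat 400 µL of your quinone-containing liposomes (10 mg/mL) with 0.5% sodium cholate for 10 minutes on ice. Add about 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO, in that order. Make up to 500 µL and leave for 15 minutes at 4 °C. Desalt cold, spin for an hour at 100,000 × g, and resuspend in 200 µL.

Confirm that NDH-2 and NADH give similar ATP output in batches with and without ETF:QO. Then try 4 µM each of ETF and dehydrogenase with 5 mM butyryl-CoA. Subtract a gramicidin control, and remember that oxygen uptake alone cannot establish coupling.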